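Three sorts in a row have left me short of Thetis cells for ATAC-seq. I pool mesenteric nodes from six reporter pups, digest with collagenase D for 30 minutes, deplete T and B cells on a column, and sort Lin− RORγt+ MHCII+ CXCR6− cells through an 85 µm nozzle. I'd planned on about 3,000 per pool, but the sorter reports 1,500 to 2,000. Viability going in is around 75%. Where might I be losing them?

My best bet is the digest, since 75% viability is low for fresh nodes. Try 20 minutes with DNase I, moving released cells into cold medium with serum halfway through and adding fresh enzyme to the fragments.

Next is the column, which traps Thetis cells clustered with T cells. Add 2 mM EDTA after digestion and wash thoroughly, or skip depletion. Then check sort efficiency, and slow down if it's below 80%. A 100 µm nozzle is also gentler.

Your gate can also miss up to half of the TC I subset, which expresses little RORγt. If you need those, sort reporter-negative Lin− CXCR6− MHCII-high NCAM1+ cells into a second tube.

To locate the loss, run aliquots with counting beads before and after the column. Low starting numbers implicate digestion or age (aim for about P14).

If yields don't improve, 1,500 to 2,000 cells can support low-input ATAC-seq. Collect into BSA-coated low-bind tubes, minimize washes and scale down the Tn5.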